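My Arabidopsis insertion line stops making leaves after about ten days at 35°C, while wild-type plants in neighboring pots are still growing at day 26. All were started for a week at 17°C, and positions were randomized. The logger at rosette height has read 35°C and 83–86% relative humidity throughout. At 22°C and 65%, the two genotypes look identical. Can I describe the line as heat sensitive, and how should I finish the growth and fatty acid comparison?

Yes, that is the reasonable reading. Growth failure can mislead when potted Arabidopsis spends weeks above about 32°C at ordinary chamber humidity, where even well-watered plants may stall, probably from excessive water loss. Your logger shows that the air stayed above the usual working minimum of 80%. The vapor pressure deficit was about 0.9 kPa in both treatments, and the wild type kept growing. The hot plants faced no extra drying power from the air, so carry on with the normal analysis.

1. Photograph all plants, count their leaves and measure rosette size. Use the pot as the replicate, and test the interaction between genotype and temperature to ask whether heat costs the mutant more than it costs the wild type.
2. Harvest now, since you are within the usual window of 25–30 days. Take expanded rosette leaves from all four groups at the same time of day, leaving out dead tissue.
3. Prepare fatty acid methyl esters, run them by gas chromatography, and express each as mol% of the total.
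4. Work out each sample's double bond index as Σ(mol% × number of double bonds)/100.
5. Look at the wild type first. Heat should have lowered 18:3, 16:3 and the index, while raising 18:2 and 16:0. Then compare the mutant's response. Bear in mind that its leaves stopped developing earlier, so a lipid difference could be a consequence of the arrest.
6. Repeat with an independent sowing. To attribute the phenotype to the disrupted gene, use a second allele or a complemented line, as you would for any insertion mutant.

Collect seed from the 22°C plants, because those at 35°C are unlikely to set any. In the write-up, say that the line fails to sustain vegetative growth at 35°C and 83–86% humidity, under conditions that support the wild type.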